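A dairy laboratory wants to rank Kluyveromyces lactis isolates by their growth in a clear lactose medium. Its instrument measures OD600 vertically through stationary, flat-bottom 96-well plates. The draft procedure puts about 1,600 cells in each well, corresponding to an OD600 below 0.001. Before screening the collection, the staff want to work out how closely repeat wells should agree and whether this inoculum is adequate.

The usual calculation takes the relative error for N founders as 1/√N, which here is 2.5%. Its flaw is that it describes how many cells enter a well, whereas the instrument also responds to where they lie.

In still medium, yeast sink and daughters accumulate beside their mothers. Distant founders thus become separate microcolonies. As a simple model, let colonies cover a fraction f of the illuminated floor and transmit a fraction t of the light striking them. The gaps transmit everything, giving:

OD = −log10[(1 − f) + ft].

Two consequences follow. First, the beam samples only part of the floor, so f changes with colony placement, and equal populations give unequal readings. Second, even opaque colonies covering half that area would read only about 0.3, so patchiness should understate growth. The model does not predict the error on a real instrument, which must be measured.

When f reaches 1 in an even lawn, the expression becomes −log10(t), and placement drops out. The procedure should therefore produce such a lawn.

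1. Put founders close together by starting log-phase cells near OD600 0.01, as determined in a standard spectrophotometer.
2. Fill wells to 200 µL. Smaller volumes encourage mounding, probably through sloshing as the plate moves.
3. Record every 15–30 minutes with agitation disabled, since simple shaking can gather cells into clumps.
4. Try several densities around 0.01, giving each at least four wells.
5. View the bottoms after about a day. Separate colonies require more cells, mounds require more liquid or fewer reads, and hollow centers require gentler, more complete mixing.
6. Screen at the lowest density that produces both a uniform layer and superimposed curves.

The suggested density and volume have a narrow evidence base and may need adjusting for K. lactis, so let steps 4 and 5 decide.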